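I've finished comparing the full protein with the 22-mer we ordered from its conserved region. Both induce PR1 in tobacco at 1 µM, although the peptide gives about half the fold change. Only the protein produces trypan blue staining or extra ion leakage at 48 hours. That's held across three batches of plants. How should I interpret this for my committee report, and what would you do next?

Your results suggest that the 22-mer is sufficient to induce a defence marker, but as a free peptide does not reproduce the protein's cell death activity at this dose. That is a sound finding, and defence activation without cell death is common. The flagellin peptide flg22 is a familiar example.

For the report, I'd write: "At 1 µM, the free synthetic 22-mer induced PR1 to approximately half the fold change seen with the full protein. Only the protein caused detectable cell death at 48 hours across three plant batches. Whether this region can cause cell death at higher doses or on a carrier protein remains to be tested."

Avoid claiming separate pathways yet. The simplest explanation is that the peptide is less potent, perhaps because it lacks the native conformation or is degraded faster, and never reaches the threshold for death. Alternatively, another part of the protein may cause death through separate recognition or its own biochemical activity.

I'd do a dose response next, with protein from 10 nM to 3 µM and peptide from 0.1 to 50 µM. Measure PR1 at 6, 24 and 48 hours and ion leakage at 24, 48 and 72 hours, and watch for lesions through day five. Include buffer, scrambled peptide at the highest dose and a mock purification, since contaminants could contribute to the protein's effect. Check the net peptide content first, as counterions and water can make a weighed stock weaker than intended.

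Alongside that, make the same 22 residues in E. coli as a His-tagged maltose-binding protein (MBP) fusion, because a segment that is harmless as a free peptide can sometimes kill on a carrier. To see whether yours does, compare the uncleaved fusion, peptide, full protein and identically purified MBP at 1 µM on the same leaves.

If the fusion kills and MBP doesn't, the rest of the protein is dispensable for death. If more peptide causes death, the difference is mainly potency or stability. If only the full protein kills at doses giving equal PR1 induction, and both peptide and intact fusion remain harmless at saturation, you have good evidence that the activities are separable.

After that, mutate conserved residues within this region in the full protein, checking that it still folds. Losing both responses would show that the region is needed for both. If death persists, use truncations, again as fusions, to find the part responsible.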